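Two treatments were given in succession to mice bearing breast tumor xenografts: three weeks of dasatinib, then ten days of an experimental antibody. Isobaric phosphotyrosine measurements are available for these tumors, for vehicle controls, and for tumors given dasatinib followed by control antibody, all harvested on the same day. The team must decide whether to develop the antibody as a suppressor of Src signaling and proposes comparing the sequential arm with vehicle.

Write a site's measured intensity as I = L × B × D × A. Here L is channel loading, B is the model's baseline, D is the remaining effect of dasatinib, and A is the antibody's additional effect.

Estimate L from the immunoprecipitation supernatant median and divide it out. A phosphopeptide median would also absorb part of any broad suppression. Dividing next by the same model's vehicle mean cancels B, leaving D × A.

The proposed comparison thus isolates A only if D = 1. Rapid plasma clearance seems to guarantee that, but D describes tissue. Following weeks of dosing, it can stay below one for one to three weeks at Src family kinases, their substrates and other dasatinib targets, even with regrowth or no common RNA response. An inert antibody could get the credit.

To cancel D, use the arm with the same history:

log2 A = log2(sequential intensity / mean intensity after dasatinib and control antibody).

Base the development decision on that contrast, with Benjamini–Hochberg correction, noting that it describes pretreated tumors. Because evidence on persistence is limited, estimate D yourself by dividing the control antibody arm by vehicle.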